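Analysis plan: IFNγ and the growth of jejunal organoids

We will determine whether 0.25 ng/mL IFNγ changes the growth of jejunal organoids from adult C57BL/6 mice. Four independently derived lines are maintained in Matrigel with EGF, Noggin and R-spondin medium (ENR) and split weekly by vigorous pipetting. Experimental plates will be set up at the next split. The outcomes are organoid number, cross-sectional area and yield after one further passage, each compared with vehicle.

All fragments will recover in cytokine-free ENR for 24 hours before receiving IFNγ. Pipetting injures the tissue, and even this low dose reduces establishment when given straight afterward, although it does not after 90 minutes. Dosing in the first feed could therefore make a tolerated concentration look inhibitory. Vehicle wells cannot correct the error, because they never experience injury and cytokine together.

For each line, we will proceed as follows.

1. Record the disruption time, pool the fragments and seed about 100 per 30 µL dome.
2. Add 500 µL of plain ENR per well once the domes have set.
3. At 24 hours, count established organoids and switch to IFNγ or vehicle, keeping the delay equal across wells.
4. Refresh the treatments on day 3 and restore plain ENR on day 5. Exposure stops at four days because five can deplete Lgr5-positive stem cells, despite an early rise in proliferation.
5. On day 6, record number as a measure of establishment and survival, and area as a measure of growth.
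6. Split all wells at the same ratio on day 7 and count on day 10. Calculate relative growth as the treated count divided by the vehicle count.

The timing evidence comes from one laboratory, and four days is not a proven safe limit. A pilot will therefore include both immediate and delayed dosing, each with its own vehicle, and score establishment as viable organoids divided by fragments seeded. Loss confined to immediate dosing will be read as injury-dependent toxicity. If delayed dosing also causes loss, we will extend recovery or reduce the dose.

Unchanged counts in complete ENR will not rule out growth support. To test for that, we will repeat the comparison without EGF and with an EGF-neutralizing antibody.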